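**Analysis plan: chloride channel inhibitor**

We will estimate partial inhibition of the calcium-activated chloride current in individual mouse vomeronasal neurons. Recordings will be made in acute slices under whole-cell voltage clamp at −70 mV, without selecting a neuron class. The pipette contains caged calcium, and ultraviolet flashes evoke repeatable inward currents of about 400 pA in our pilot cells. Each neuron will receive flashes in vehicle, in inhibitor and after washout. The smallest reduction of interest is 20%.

Stimulus choice would undermine this measurement if we relied on diluted urine, whose currents of a few picoamperes leave partial block buried in noise. We would then screen for neurons responding to a sulfated estrogen. Our flashes already evoke about 400 pA, however, so a 20% reduction is an easily resolved 80 pA. We will therefore keep the stimulus and include every stable recording. Block will be calculated as 1 − I(inhibitor)/I(vehicle) from each cell's mean peaks, with washout confirming that the decline was not rundown.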